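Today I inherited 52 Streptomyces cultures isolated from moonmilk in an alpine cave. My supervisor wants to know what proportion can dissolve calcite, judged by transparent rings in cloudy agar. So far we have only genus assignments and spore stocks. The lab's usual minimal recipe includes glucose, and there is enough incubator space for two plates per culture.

Above all, I must leave glucose out of the primary plate. It can encourage clearing on dilute nutrient agar yet suppress it on minimal medium, potentially hiding most of my dissolvers. Each culture therefore goes on minimal agar with 2 g/l CaCO₃, once without sugar and once with 5 g/l glucose, since a few may need it. After four weeks at 28°C beside uninoculated plates, I'll report each medium's positive fraction, plus the fraction clearing either as a lower bound. Evidence for suppression is narrow, but these pairs will test it here.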